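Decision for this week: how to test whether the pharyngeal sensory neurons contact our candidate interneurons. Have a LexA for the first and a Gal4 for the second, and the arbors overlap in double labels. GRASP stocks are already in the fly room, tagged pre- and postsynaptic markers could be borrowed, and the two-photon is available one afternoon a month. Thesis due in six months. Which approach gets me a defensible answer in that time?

Use GRASP, and set the crosses this week. Check which version you have: CD4 GRASP reports membrane contact, while synaptobrevin GRASP, with that half in the sensory neurons, supports a directional synaptic claim and is worth ordering. Image about ten animals plus controls lacking each driver, using native fluorescence or a reconstitution-specific antibody. Allow six to eight weeks with stock building.

Borrow the tagged markers as a backup, though they only show proximity. Meanwhile, look for both cell types in FlyWire, which could supply independent synapse counts.

Six two-photon afternoons are too few to stake a thesis on. If GRASP is positive, use two or three for CsChrimson with GCaMP as a bonus.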